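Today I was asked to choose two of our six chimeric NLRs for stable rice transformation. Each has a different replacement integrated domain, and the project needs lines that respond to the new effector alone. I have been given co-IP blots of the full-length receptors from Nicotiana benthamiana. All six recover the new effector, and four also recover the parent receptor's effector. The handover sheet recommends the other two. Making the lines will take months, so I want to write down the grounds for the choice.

These bands form whenever an effector travels with any portion of the receptor, even by way of another protein. All six baits share the parent's backbone, so the old effector could be riding on that without triggering anything. Its absence from two blots might merely reflect lower expression. If I follow the sheet, I could discard our best receptor.

I need the control that should have been on the first blot, a receptor with the domain removed and its flanks joined. I will run it beside the parent and chimeras against both effectors, after balancing inputs. Backbone association is documented for very few receptors, so I cannot assume it here.

My ranking will come from cell death with the helper NLR, checked against infiltrations lacking helper or effector. A candidate qualifies if it responds to the new effector and stays quiet otherwise. I will also test the purified domains by gel filtration.

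If the old effector comes down with the deletion, and neither binds a candidate's domain nor activates that candidate, I will not count its band against it.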